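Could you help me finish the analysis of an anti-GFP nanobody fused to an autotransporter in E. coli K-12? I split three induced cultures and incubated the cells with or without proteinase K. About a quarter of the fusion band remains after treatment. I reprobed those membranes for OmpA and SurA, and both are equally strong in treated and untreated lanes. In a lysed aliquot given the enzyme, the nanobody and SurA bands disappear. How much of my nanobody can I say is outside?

Your SurA band survives in the very cells that lose the fusion, although the enzyme readily digests it after lysis. That lets you read the blot in the ordinary way.

Fusion loss misleads when a difficult construct weakens the envelope and lets protease reach the periplasm. Nearly half of a soluble protein there can then disappear while OmpA barely changes, so an internal fusion can look partly displayed. Your cells show no such entry, and they need no correction.

Divide the treated fusion signal by the untreated signal for each culture, subtract the result from one, and report the mean and spread. With a quarter remaining, roughly three quarters is accessible from outside. Call this an approximate figure, since densitometry is semi-quantitative, and show the SurA panel beside it.

Then complete the usual confirmation by staining unpermeabilized cells, alongside a known displayed protein and a periplasmic control. Look for elongation under phase contrast while you are there. Nothing in these data calls for changing your induction or digestion conditions.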